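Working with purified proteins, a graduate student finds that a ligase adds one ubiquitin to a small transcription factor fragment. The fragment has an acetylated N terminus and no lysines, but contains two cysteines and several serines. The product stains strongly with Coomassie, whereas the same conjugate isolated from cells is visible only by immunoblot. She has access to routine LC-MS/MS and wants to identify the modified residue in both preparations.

Identifying a site requires only some of the modified peptide to reach the spectrometer intact. Diglycine on cysteine or serine can therefore be found after boiling, SDS-PAGE and in-gel digestion when the conjugate is plentiful.

Question 1. How should she establish that her procedure preserves these bonds?

The supporting evidence is confined to one purified enzyme, so she needs her own positive controls. She should charge a wild-type E2 and its catalytic cysteine-to-serine variant using E1, ubiquitin and magnesium ATP at pH 7.5 and 37 °C for 30 minutes. These supply a thioester and an oxyester, while reactions without ATP supply blanks. She must leave out DTT and other thiols, which break thioesters, and iodoacetamide, whose double adduct matches the remnant's mass.

Question 2. How should she map the purified product?

She should cut out the product and control bands, incubate them overnight with trypsin in 50 mM ammonium bicarbonate, and recover peptides in 50% acetonitrile with 5% formic acid. The customary lysine search would miss her site, so she must also allow 114.0429 Da on cysteine, serine and threonine. For unmodified mass M and charge z, the target m/z is (M + 114.0429 + 1.00728z)/z, including z of three and four. A convincing match has the correct precursor mass, has fragments excluding neighbouring residues, and is missing from the blank. Failed controls mean the preparation needs attention.

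Question 3. How should she handle the cellular material and interpret a negative result?

Losses that an abundant sample tolerates can make a scarce one undetectable. Ten minutes at 95 °C or a night at pH 8 can remove ester-linked ubiquitin, so she should denature in SDS without heating. Before dismissing lability, she should consider 3 hours with Arg-C Ultra and Lys-C at pH 5 and 37 °C, comparing digests on her controls because diglycine recovery this way is unknown. Low occupancy or poor peptide detection could also hide the site, so successful controls never prove its absence.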